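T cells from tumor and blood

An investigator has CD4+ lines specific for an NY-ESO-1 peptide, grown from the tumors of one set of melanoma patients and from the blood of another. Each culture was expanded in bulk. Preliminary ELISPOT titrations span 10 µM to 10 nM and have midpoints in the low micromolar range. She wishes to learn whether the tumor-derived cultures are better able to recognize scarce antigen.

The telling detail is that the cultures were expanded in bulk. Each probably contains clones of differing avidity, and recognition of scarce antigen may depend on a handful of them. Their activity forms a low shelf at the foot of the dose curve, whereas the EC50 is governed by the abundant, less sensitive cells. A series ending at 10 nM cannot show how far that shelf extends.

She should continue in tenfold steps to 10 pM, with cultures matched for expansion and enough cells to register a few percent of the full response. The prespecified measure for each culture is its detection threshold, meaning the least peptide that produces at least twice the spots of unstimulated wells. Tumor and blood thresholds are then compared by Mann–Whitney test, with midpoints reported second.

Thresholds also fall when responders are more plentiful or background is lower. An avidity claim therefore requires comparable backgrounds and a shelf that remains visible on a percent-of-maximum plot. Because this strategy rests on sparse evidence, replicate titrations should accompany any positive finding.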